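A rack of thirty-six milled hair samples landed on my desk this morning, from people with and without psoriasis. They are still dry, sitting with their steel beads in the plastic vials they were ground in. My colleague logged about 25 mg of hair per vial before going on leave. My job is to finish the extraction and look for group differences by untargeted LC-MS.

Pipetting methanol straight in would be quickest. But those beads have roughened the walls, and even good vials then shed contaminants into solvent. I could filter out the resulting peaks, yet never retrieve signals they suppressed.

I'll tare clean tubes, tap over only the loose powder, weigh it, and add methanol afterward. The logged masses no longer apply, so each intensity gets divided by what I actually moved.

How much this helps is poorly documented. Milling spare vials as blanks, with and without the tube change, will give me an estimate.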